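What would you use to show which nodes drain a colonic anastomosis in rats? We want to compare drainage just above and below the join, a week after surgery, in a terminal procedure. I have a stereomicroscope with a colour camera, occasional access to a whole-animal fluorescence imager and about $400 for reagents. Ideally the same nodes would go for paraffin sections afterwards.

I'd use black Chinese calligraphy ink, such as AMI. It is cheap, shows well on your colour camera and its carbon survives paraffin processing, so sections confirm which nodes received it. In mouse intestinal subserosa it stays local and drains within seconds, whereas India ink can sit without draining. Rats and other brands may differ, so pilot it.

1. Start with the ink as supplied. Practise on two unoperated rats to establish normal drainage and timing, looking for a compact deposit and a darkened vessel and node.
2. Under anaesthesia, expose the anastomosis while leaving adhesions intact, since they may carry lymphatics.
3. Inject 10 to 20 µl subserosally with a 30G needle, about 5 mm above or below the join. Use separate animals for each side, and hold a swab over the puncture.
4. Keep the bowel warm and moist, and photograph from injection onwards for 30 to 60 minutes. Inspect the mesocolic, mesenteric, caudal and iliac nodes.
5. Fix nodes individually in formalin for 24 hours, including pale ones, which may contain microscopic carbon.

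If ink moves poorly in the pilot, change brand. Failing that, 1% Evans blue outlines vessels and nodes within minutes, but may spread across the join, so keep volumes small. Photograph nodes in place because it won't reliably survive processing. If it stays local, you can compare within one rat using ink on one side and blue on the other, swapping between animals, although black can mask blue in shared nodes.

Indocyanine green is worthwhile only if fat or adhesions hide the nodes and your imager has near-infrared filters.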